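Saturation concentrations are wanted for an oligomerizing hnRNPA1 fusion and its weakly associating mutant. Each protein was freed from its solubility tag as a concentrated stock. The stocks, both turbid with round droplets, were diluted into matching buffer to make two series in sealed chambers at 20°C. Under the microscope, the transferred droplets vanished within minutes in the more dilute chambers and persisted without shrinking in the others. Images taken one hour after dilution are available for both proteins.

A clear sample is either below saturation or still waiting for its first droplets. When weak constructs start as uniform solutions, that wait can last 10 to 12 hours after cleavage, which forces overnight incubation.

Here, however, every chamber received existing droplets, so none had to nucleate. Droplets dissolve completely when total protein is below saturation and survive when it is above. It follows that the highest cleared concentration < threshold ≤ the lowest concentration retaining droplets. Read those brackets from the one-hour images and compare them, stating the time, temperature and buffer.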